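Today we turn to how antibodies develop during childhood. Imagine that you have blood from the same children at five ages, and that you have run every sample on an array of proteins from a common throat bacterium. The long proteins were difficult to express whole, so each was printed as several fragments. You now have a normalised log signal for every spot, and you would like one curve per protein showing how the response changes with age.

Your first thought may be to keep the brightest fragment. But that fragment can be high from the first visit, because the response has levelled off or the assay has reached its ceiling. The others climb beneath it, and your curve never moves. Checking whether the winner switches will tell you nothing, since it always wins.

Ask whether the fragments move together. Within each child and protein, calculate Pearson correlations across ages for all fragment pairs, then average over pairs and children. Be suspicious of a strongly bound protein that correlates no better than proteins near background. Plot its fragments and inspect their raw intensities for saturation.

If one sits high and flat while others change, average all the log signals, including the bright one, using the same fragments at every age. When three of four fragments rise by d, this mean rises by 3d/4. Should it still look flat, also show the dominant region and the rest separately.

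The evidence for this masking is narrow, so let your own plots decide.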